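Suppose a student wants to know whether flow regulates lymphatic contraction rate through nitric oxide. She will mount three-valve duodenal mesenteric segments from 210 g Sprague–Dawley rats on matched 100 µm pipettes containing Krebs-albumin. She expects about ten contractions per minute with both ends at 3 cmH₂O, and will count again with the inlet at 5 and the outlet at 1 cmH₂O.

**1. If the rate stays near ten, can she conclude that these lymphatics are insensitive to flow?**

No. Only about one in ten segments with three or four valves responds under these conditions, probably because shear is insufficient. Most two-valve segments do respond, and a rate of ten would fall to roughly five, although vessels vary.

**2. Could she keep three valves and add the nitric oxide precursor L-arginine?**

At 1 mM in the lumen, it allows most long segments to slow, which is useful when length is essential. However, it competes with the synthesis inhibitor L-NAME, and slowing often continues despite the drug. She could then wrongly dismiss nitric oxide. Raising L-NAME to 1 mM is no answer, since that weakens contractions by itself.

**3. Which design answers her question?**

She should use unsupplemented two-valve segments, recording two minutes each at 3/3, 4/2 and 5/1 cmH₂O. After confirming recovery to at least 75% of baseline amplitude at 3/3, she should apply 100 µM bath L-NAME for 20–30 minutes and retest each vessel, taking loss of the slowing as evidence of nitric oxide dependence.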